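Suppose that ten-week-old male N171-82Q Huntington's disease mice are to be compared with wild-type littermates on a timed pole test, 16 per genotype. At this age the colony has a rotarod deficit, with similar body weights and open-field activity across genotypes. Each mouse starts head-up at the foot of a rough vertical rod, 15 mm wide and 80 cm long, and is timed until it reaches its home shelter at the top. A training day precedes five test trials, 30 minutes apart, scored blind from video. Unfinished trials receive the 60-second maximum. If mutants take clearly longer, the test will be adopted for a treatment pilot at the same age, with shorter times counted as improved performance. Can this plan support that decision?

The first thing to consider is whether a longer time could reflect something other than difficulty climbing. Heavier mice have more to lift, and inactive mice may be slow to set off, but your genotypes have similar weights and open-field activity. The rotarod deficit also gives you independent evidence of motor impairment at this age. Motivation to reach the shelter could still contribute, which would matter if you were claiming a pure measure of coordination, but your claim is only about performance.

Next is whether an impaired mouse could earn a misleadingly short time. That can happen in a descending pole test, where sliding gets an animal down quickly. Your mice have to climb, so slipping costs time, and a fall that leaves the trial unfinished receives 60 seconds. Poor grip or coordination therefore pushes the score in the direction you assume.

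The cap could compress differences among the worst performers, but covering 80 cm in a minute requires only about 1.3 cm per second, a modest demand for normally active mice on a rough rod. The training day reduces unfamiliarity, and 30 minutes of rest after at most a minute of effort leaves little scope for accumulated fatigue.

Finally, 16 mice per genotype gives you about 80% power for a difference of one between-animal standard deviation, with five trials steadying each animal's score. You could miss a subtle deficit, but that would be a poor basis for a small treatment pilot anyway. Whether the mutants are slower remains to be measured, and you will adopt the test only if they clearly are, for use at the same age.

Your plan can support that decision, so go ahead as designed.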